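When several users depend on something scarce, adding one can make another perform badly.

A protein that strongly prefers one DNA sequence can lose its signal in a gel binding assay flooded with random DNA. Sheer quantity possibly lets the poor binder take the protein, so affinities have to be measured directly.

In engineered yeast, enzymes attached together to fat droplets can make less product than the best attached singly, probably for lack of surface. The combination needs its own test, since individual results don't add up.

Exercise.

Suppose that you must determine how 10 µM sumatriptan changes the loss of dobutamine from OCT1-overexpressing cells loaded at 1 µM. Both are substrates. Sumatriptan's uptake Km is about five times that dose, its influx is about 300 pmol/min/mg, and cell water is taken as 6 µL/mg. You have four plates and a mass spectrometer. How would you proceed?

Solution. OCT1 corresponds to the binding protein or the droplet surface, and sumatriptan to the rival. Dividing influx by cell water gives up to 50 µM inside after one minute, so the rival may soon be plentiful where export begins. Predicting a slight acceleration from the outside concentration would get both direction and size wrong.

Expect inhibited efflux, with roughly twice the retention by two minutes, although competition inside remains only a plausible explanation. Neither low external occupancy nor uninhibited uptake can substitute for measuring it. Preload for 60 minutes, wash twice, and add buffer with or without sumatriptan. Assay cellular dobutamine at zero, 30 seconds, and 2, 5 and 10 minutes, include empty-vector cells, and report treated-to-buffer ratios.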